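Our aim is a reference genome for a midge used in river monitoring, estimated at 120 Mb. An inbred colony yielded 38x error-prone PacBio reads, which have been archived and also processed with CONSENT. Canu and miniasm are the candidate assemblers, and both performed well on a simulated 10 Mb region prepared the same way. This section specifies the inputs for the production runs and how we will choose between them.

The natural first move is to feed both assemblers the CONSENT output. We will instead run full Canu from the archived raw reads, because bypassing its correction can reduce NGA50 by over an order of magnitude and leave a third of the genome unassembled, even when miniasm copes. Our small simulation can neither exclude this nor rank the assemblers. Since precorrection can also fragment miniasm output, we will test it against raw-read assembly plus polishing. Support in insects is uncertain, so completeness, contiguity and accuracy on real reads will determine our choice.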